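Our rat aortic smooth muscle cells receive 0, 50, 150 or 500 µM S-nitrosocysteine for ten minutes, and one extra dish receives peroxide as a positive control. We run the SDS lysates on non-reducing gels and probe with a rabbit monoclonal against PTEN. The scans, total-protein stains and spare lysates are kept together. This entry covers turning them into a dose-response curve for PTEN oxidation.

Quantify loss of the reduced band. S-nitrosocysteine can produce oxidized PTEN that the antibody barely detects, so oxidized/(oxidized + reduced) reads low even when the peroxide control works.

1. Divide the reduced band by total-protein stain to get R, because summed PTEN signal can fall with oxidation.
2. Plot 100 × (1 − R_dose/R_untreated), which counts the undetected protein.
3. Incubate split lysates with vehicle, 20 mM ascorbate or 20 mM DTT. Restoration by DTT alone supports a disulfide, provided the ascorbate reduces a known S-nitrosothiol.

The evidence comes from one antibody, so check yours.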